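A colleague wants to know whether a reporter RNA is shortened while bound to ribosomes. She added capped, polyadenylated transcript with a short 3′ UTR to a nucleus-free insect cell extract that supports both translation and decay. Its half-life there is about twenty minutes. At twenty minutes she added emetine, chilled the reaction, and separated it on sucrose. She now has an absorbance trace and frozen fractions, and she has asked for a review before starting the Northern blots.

The preparation is appropriate, and she should proceed. The usual worry in such experiments applies to cells expressing a reporter gene, where continuing transcription keeps full-length mRNA abundant and makes fragments easy to miss. Those cells benefit from a transcription shutoff lasting about one half-life before emetine. Her extract received finished RNA and has no nuclei to make more. The population was already decaying without replacement, so there is no reason to repeat the reaction with actinomycin D.

The remaining work is routine.

1. Use the absorbance trace to identify the free RNA, subunit, monosome, and polysome fractions.
2. Add an equal amount of an unrelated control RNA to each fraction to track recovery, and extract the RNA.
3. Run the samples on a denaturing gel beside size markers and some of the original transcript. This identifies the full-length band and any short products already present in the input.
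4. Transfer the RNA and probe the 3′ part of the coding region. Probe the 5′ part on a duplicate blot or after thorough stripping, and take short and long exposures of both.
5. Look for shortened species in polysome fractions that hybridize only to the 3′ probe. That is the pattern expected when a nuclease follows ribosomes from the 5′ end.
6. Prepare a parallel reaction with harringtonine in place of emetine, allowing time for elongating ribosomes to run off before chilling. A shift of the RNA to lighter fractions supports the view that its sedimentation depended on translation.

If the pattern and control agree, she can report evidence for decay on ribosomes in this extract. Decay rates would require a time course, and whether the same process occurs in intact cells would need its own experiment.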